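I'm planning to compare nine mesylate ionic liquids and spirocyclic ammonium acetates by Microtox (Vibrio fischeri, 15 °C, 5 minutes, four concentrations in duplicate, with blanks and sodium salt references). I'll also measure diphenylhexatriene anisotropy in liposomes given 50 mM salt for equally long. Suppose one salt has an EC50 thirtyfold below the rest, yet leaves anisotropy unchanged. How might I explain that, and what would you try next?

Microtox reports loss of light, which depends on respiration, reduced flavin and luciferase, whereas diphenylhexatriene reports acyl-chain order in a simplified bilayer. A salt can therefore affect one without affecting the other.

One concern is that five minutes favours fast-acting salts. For timing alone to explain the gap, however, the other eight would all have to gain roughly thirtyfold in potency on the outlier with longer exposure. Small organic salts generally act on luminescence within minutes, and later shifts are more plausibly around twofold. That could reorder close neighbours, but is unlikely to erase this outlier.

A second possibility is that the sample carries something besides the intended ions. The sodium references account for the anions and salinity, but not for residual acid or synthetic impurities. If the other salts are only weakly toxic, a percent or so of a potent contaminant could suffice, as could excess acid in the poorly buffered diluent. Both are easily checked.

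Finally, unchanged anisotropy does not exclude every membrane effect. Headgroup binding, proton shuttling or a few leaky defects can occur with little change in average chain order. Provided 50 mM is well above the EC50 and the probe responds to a known fluidizer, though, bulk disordering of these liposomes is a poor explanation.

The likeliest reading is that the salt is truly more potent and acts by something other than general bilayer disordering, such as interference with respiration, the proton gradient or the light reaction. The next step is to confirm the EC50 with repurified, pH-matched material over a bracketing dilution series, also reading at 15 and 30 minutes. Dye leakage from bacteria-like phosphatidylethanolamine/phosphatidylglycerol liposomes and cellular membrane potential would then test for subtler membrane damage. Purified luciferase, oxygen uptake and growth assays would distinguish simple light inhibition from wider toxicity.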